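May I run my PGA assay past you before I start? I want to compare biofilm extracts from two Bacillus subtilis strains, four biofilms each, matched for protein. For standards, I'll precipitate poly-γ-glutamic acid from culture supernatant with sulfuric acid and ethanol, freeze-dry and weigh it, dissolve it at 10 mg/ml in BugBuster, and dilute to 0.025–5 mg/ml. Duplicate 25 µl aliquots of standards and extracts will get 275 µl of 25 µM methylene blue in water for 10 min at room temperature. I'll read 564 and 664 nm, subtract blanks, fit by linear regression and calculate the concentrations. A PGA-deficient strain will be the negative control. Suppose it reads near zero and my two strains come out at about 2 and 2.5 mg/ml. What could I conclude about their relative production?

Linear dye-binding assays are built for dilute polymer solutions, where free dye remains available to respond to each addition. Here each well contains about 6.9 nmol of methylene blue. A 25 µl aliquot at 2 mg/ml supplies 50 µg of PGA, or roughly 390 nmol of carboxyl groups, more than fifty per dye molecule. Charge equivalence falls near 0.035 mg/ml, at the bottom of the standards.

Salt and detergent in BugBuster may weaken binding and extend the range, but they would need to do so enormously to keep it linear to 5 mg/ml. A plateau is more likely, and a large polymer excess can even reverse the spectral shift by spreading the dye out. A straight line through such standards would still return plausible numbers.

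Other polyanions could also bind dye, but the near-zero deficient strain argues against much interference. It does not test saturation.

Both strains therefore appear to make PGA, but neither the 25% difference nor equal production is supported, and even the ranking is uncertain. The standards should be plotted to find the linear region, and extracts read at several dilutions, such as 1:10 to 1:300 in BugBuster. Only dilutions giving matching back-calculated concentrations should be compared.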